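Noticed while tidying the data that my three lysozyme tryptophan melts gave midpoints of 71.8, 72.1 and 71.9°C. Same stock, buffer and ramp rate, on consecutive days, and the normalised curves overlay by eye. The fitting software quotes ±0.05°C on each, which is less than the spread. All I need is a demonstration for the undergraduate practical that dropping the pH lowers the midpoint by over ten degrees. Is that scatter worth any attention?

No, that's very good reproducibility. Your midpoints average 71.9°C with a standard deviation of about 0.15°C, so a ten degree shift is more than sixty times the scatter.

The ±0.05°C only describes how tightly the fit locates the midpoint within one curve. It knows nothing about day-to-day differences in cuvette position, thermal lag or pH, so repeats normally spread more widely. Quote 71.9 ± 0.2°C (SD, n = 3) and move on.

For the practical itself:

- Run the low pH condition once beforehand. Glycine-HCl at 50 mM and around pH 2 is a good starting point, since lysozyme's midpoint changes little until you go below about pH 4.
- Use the same protein concentration and ramp rate for both conditions, and start by about 25°C so that the acidic sample has a clear folded baseline.
- Have each group measure both samples on one instrument, so that temperature calibration errors largely cancel, and cap the cuvettes to limit evaporation.

Keep these three curves for the handout, as they make a nice example of the difference between fitting error and experimental repeatability.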